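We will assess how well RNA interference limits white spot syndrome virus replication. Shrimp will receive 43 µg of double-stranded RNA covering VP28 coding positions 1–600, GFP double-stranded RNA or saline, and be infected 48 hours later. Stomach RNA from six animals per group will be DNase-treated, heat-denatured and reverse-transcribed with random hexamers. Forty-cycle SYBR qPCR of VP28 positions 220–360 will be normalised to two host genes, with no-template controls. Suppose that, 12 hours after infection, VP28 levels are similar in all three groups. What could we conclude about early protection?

Your amplicon, positions 220–360, lies entirely within the injected RNA, so the amounts of treatment and transcript need comparing. A 600 bp duplex weighs roughly 400,000 g per mole, making 43 µg about 100 pmol, or 6 × 10^13 molecules. DNase leaves it intact, heating separates the strands, and random hexamers copy both. Much will have been degraded or diced by sampling, 60 hours after injection, but if just one molecule in a million remained amplifiable in the stomach, that would be about 60 million templates.

Against that, 12 hours is early in the first round or so of viral replication, and VP28 is a late gene. Its genuine transcript is likely to be scarce, depending on your challenge dose and route. Leftover treatment could readily equal or exceed it. The VP28 group could therefore have strong silencing with its signal filled in by injected RNA, which neither no-template nor no-reverse-transcriptase controls would reveal. An exact match with the other groups would be partly coincidental, and carryover could just as easily make the treated group read higher.

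The low early signal is a second limitation. If all groups sit near the end of the 40 cycles, their similarity may only reflect the detection floor or nonspecific SYBR products. That would argue against heavy carryover, but it would also leave no measurable replication to suppress. Raw Cq values and melt curves will help you distinguish these cases.

You could not conclude that early protection is absent, or that it is present. Measure a viral transcript outside the injected sequence, such as ie1 or DNA polymerase, since the 600 bases cover nearly all of the VP28 coding region. Add viral DNA counts at another locus, samples at 24 and 48 hours, and uninfected shrimp given VP28 dsRNA to measure the carryover directly.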